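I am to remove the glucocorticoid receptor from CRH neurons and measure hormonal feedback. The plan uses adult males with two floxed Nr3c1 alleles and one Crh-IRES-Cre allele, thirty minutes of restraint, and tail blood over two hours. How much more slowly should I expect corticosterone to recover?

I would be taking removal throughout a population on trust, although untouched cells can cover for altered ones. I remember that a fibroblast reporter misses most activated cells early after heart injury, probably through lag, and so dilutes comparisons. Neurons that kept their receptor could dilute mine, making feedback here seem unimportant. I can't predict a size yet.

With floxed Bmal1, one copy of this driver can leave the protein in paraventricular CRH neurons and corticosterone rhythms normal, probably from incomplete recombination, while two copies remove it. Other labs' experience is mixed, and my allele may differ. I'll co-stain CRH and the receptor at both doses. If only two copies clear it, I'll breed Crh(Cre/Cre) knockouts, with homozygous Cre-only controls to reveal any knock-in effects.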